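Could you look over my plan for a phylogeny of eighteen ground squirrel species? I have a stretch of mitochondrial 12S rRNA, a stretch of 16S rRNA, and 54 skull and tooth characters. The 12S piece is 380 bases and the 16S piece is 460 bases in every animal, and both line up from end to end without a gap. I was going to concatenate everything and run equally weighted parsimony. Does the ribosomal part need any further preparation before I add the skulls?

Your plan is fine as it stands. Combining rRNA with morphology needs special care when sequences vary in length and a program chooses their alignment together with the tree. Bases can then slide into positions that suit the morphology, concealing molecular disagreement. The remedy there is to fix the positions established by secondary structure and optimize only the ambiguous regions.

Your sequences, however, have identical lengths and line up without gaps. There is no gap placement to decide, and the skull characters cannot move a base in your concatenated matrix. Structural partitioning would do little for you.

Join the 840 nucleotide columns to the 54 morphological characters, checking that the species names match. Give each character a weight of one, and search with many random addition sequences followed by branch swapping. Summarize the shortest trees with a strict consensus, and report Bremer support alongside ordinary bootstrap or jackknife values. Finally, run the genes and the morphology separately, as you would for any combined analysis, and describe any well-supported disagreement between them.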